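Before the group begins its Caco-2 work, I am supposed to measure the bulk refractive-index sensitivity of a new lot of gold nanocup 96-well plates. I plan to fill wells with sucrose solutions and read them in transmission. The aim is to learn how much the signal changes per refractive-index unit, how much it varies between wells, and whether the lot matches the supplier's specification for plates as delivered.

I should settle whether these wells need a coating. Bare gold is a handicap when Caco-2 cells have to attach, because they hold better and give more signal on polyethyleneimine. Results for that differ among labs, so the group should check it against bare gold when the cell work starts. My wells will contain only sugar and water, though, and nothing needs to attach. A polymer film would occupy part of the sensing region and change the very surface that I am comparing with the specification. Bare gold is correct.

1. I'll prepare 0, 5, 10, 15 and 20% sucrose by mass. For 10 g of each, that means 0, 0.5, 1.0, 1.5 and 2.0 g of sucrose, brought to 10 g with pure water.
2. I'll measure each standard with a refractometer. At 20°C, they should span roughly 1.333 to 1.364.
3. I'll let the plate and solutions reach the reader's temperature, since refractive index changes with temperature.
4. I'll choose wells at the center and edges, add 100 µL of water to each, clear any bubbles and record a baseline. The wavelength and readout will match those in the specification, and the light settings will stay fixed.
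5. I'll read the standards in those same wells from weakest to strongest, rinsing with each new solution before filling to 100 µL. I'll work promptly to limit evaporation.
6. I'll wash thoroughly and read water again to confirm that the baseline returns.
7. For each well, I'll subtract the water reading and fit the signal change against the refractive-index change. The slope over the linear range is the sensitivity.
8. I'll calculate the mean slope and its coefficient of variation, and repeat the series on other plates from the lot.

I'll run the calibration on uncoated plates and accept the lot if the sensitivity and spread meet the specification.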